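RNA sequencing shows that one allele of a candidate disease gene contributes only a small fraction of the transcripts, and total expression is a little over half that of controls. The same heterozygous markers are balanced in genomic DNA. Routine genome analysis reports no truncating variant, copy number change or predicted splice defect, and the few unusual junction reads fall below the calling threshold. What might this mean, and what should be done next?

My best bet is a hidden splice defect, such as a deep intronic variant creating a pseudoexon, with nonsense-mediated decay destroying the product. The abnormal junction reads would be scarce precisely because those transcripts are degraded. Less likely causes are a promoter or enhancer variant, a missed structural variant or mobile element insertion, and epigenetic silencing.

- Inspect the subthreshold junctions in IGV against controls, then look for rare genomic variants nearby, whatever their prediction scores. If the reads suggest exon skipping, intron retention or a shifted acceptor, check for branchpoint variants with BPHunter, since these can score zero in SpliceAI. Look also for a new AG between the branchpoint and natural acceptor.
- Treat patient and control cells that express the gene with cycloheximide, typically 100 µg/ml for 4 to 6 hours. Include untreated cells and a known decay target. This is the best discriminating test, because recovery of the weak allele points to decay.
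- If it recovers, sequence RT-PCR products from the treated RNA to define the event, and test the suspected variant in a minigene.
- If it does not, measure heterozygous intronic markers in DNase-treated RNA. Imbalance there suggests reduced transcription, so examine regulatory variants and methylation. Long-read genome sequencing can reveal methylation, insertions and phase together.

Before calling it pathogenic, check that similar imbalance isn't seen in healthy people through imprinting, skewed X inactivation or a common regulatory variant. Parental samples will help establish which haplotype is affected. Losing most of one allele's output could explain a haploinsufficient disorder, but a recessive diagnosis still needs a defect on the expressed allele.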